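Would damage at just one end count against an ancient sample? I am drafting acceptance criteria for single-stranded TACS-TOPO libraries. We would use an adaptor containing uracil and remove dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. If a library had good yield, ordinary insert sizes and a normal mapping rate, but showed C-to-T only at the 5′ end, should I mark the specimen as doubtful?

Best answer: No, because that is the pattern genuine ancient DNA gives with your preparation. TACS-TOPO with a uracil adaptor and those two enzymes erases 3′ C-to-T without disturbing the other measures you list. Your criterion would penalise specimens for the way their libraries were made.

To judge both ends, build the libraries from extract without UDG or APE 1, and swap the uracil near the first adaptor's 5′ end for a dSpacer, which is a stable, base-free residue. Buy the adaptor short, with a 5′ phosphate and HPLC purification. Each 25 µL ligation takes 1 µL at 25 µM. After copying with Taq, use a uracil-tolerant PCR polymerase and hold the mix at 72°C for five minutes ahead of denaturing.

Expect C-to-T on both sides and much the same yield and mapping rate. Very scarce inputs will be more prone to dimers, so include a gel. Write this preparation into your criteria, and apply the two-ended requirement to libraries made with it.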